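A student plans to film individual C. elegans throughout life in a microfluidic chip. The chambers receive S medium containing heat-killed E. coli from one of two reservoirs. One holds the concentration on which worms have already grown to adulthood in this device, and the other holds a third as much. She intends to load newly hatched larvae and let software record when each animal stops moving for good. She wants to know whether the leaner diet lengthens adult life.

Supply every chamber from the proven reservoir until the worms are young adults, then flush half the chambers and switch them to the leaner diet.

Question 1. Why should she avoid starting both diets at hatching?

Growth on killed bacteria shows only that the minimum was met. Even halving them can trigger dauer arrest, while live food allows roughly thirtyfold dilution. Her software could then score arrested larvae as though they were adults.

Question 2. Could she simply analyze whichever animals mature?

No. Those that escape arrest are a selected subset, so she would confuse the effect of diet with the effect of selection.

Question 3. What would justify restricting the larvae?

She needs a pilot in which nearly all mature on the intended ration. The twofold estimate is tentative, and continuous flow may change it. Holding preparation and loading constant, she should try each batch on the chip at 200, 100, 75, 50, 33 and 25 percent alongside live food, count adults daily for a week, and confirm recovered dauers by survival in 1 percent SDS.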